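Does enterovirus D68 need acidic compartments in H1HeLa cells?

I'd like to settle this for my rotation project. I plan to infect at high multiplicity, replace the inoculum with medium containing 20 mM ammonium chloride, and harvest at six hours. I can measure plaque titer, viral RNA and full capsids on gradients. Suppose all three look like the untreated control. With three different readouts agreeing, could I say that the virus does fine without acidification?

Three normal readouts are what you get when this drug is present from the end of adsorption in these cells. Growth runs about an hour late, but final titer, RNA and full capsids reach normal levels. However, the same 20 mM first added at three hours sharply lowers titer and reduces RNA. Your assays would all share one schedule, so their agreement cannot show that every stage is insensitive or that acidification is dispensable.

Here is how to set it up.

1. Infect parallel cultures at high multiplicity and count time from the end of adsorption.
2. Start one set on 20 mM ammonium chloride immediately.
3. Start a second set on 20 mM at three hours. This is the essential addition, placed in the middle of the exponential rise, which lasts from roughly two to four hours. Don't let it slip, because adding the drug at four or five hours has no clear effect on viral RNA.
4. Give each set a drug-free control whose medium is changed at the same times.
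5. Leave the drug on, harvest everything at six hours, and compare each titer with its own control. Measure RNA alongside.

A larger drop in the three-hour set shows that the schedule matters.

You might ask whether this is sure to work. For revealing inhibition with this virus, cell line and dose, you can rely on the three-hour addition. It won't settle whether low pH is required, though. Cells may compensate during long exposure, or abrupt addition may deliver a nonspecific shock that only the early-treated cultures have time to get over. Nor will it identify the affected step: newly labeled capsids become undetectable, but viral protein synthesis falls too, so assembly need not have failed.

Run both schedules, and write up normal yield under continuous treatment together with a drug-sensitive window in mid-cycle.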